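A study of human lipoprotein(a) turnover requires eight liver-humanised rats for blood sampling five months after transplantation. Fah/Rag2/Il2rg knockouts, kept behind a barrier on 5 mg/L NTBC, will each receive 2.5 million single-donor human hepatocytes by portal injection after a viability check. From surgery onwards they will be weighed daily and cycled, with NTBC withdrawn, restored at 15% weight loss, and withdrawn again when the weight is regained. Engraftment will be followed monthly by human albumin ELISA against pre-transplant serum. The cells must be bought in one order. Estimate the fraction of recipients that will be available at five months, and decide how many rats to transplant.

Withdrawing NTBC completely and restoring it at a set weight loss is a routine developed in Fah-deficient mice. It works because mice decline over weeks, so weight falls while the injury is still reversible. Fah-deficient rats suffer more severe liver injury, with acute failure and, over time, fibrosis and cirrhosis. A rat may be beyond rescue before it has lost 15%, particularly if it is young and illness first appears as stalled growth. Daily weighing cannot fix a signal that arrives too late.

The graft will offer little early protection. A rat liver holds hundreds of millions of hepatocytes or more, and only some of the 2.5 million injected will engraft. The first withdrawal therefore falls on an animal recovering from surgery with almost no Fah-positive tissue, and several more follow before the human cells can support it. Barrier housing and the viability check reasonably cover infection and poor cells, while the immune knockouts make rejection a lesser concern. The albumin assay measures engraftment but gives no warning of host liver failure.

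Allowing for ordinary attrition by transplanting ten or twelve is thus unsafe. The facts do not give a precise fraction, but under the written schedule I would plan on fewer than a quarter being available at five months, and possibly none. Adding animals would not reliably overcome a hazard they all share, and the single order leaves no second attempt.

Before buying cells, run about six untransplanted knockouts through two or three gentler cycles, lowering NTBC to a small maintenance dose, initially a few percent of the present one. Restore the full dose after a short fixed interval, or sooner if growth stalls or bilirubin rises. If they show liver injury and recover, adopt that schedule. If they deteriorate, raise the maintenance dose, and if they show no injury, lower it, retesting before ordering. Once a schedule works, budget on half the recipients being alive and usefully engrafted, which is a planning assumption, and transplant twenty. That requires 50 million viable cells plus an allowance for thawing losses.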